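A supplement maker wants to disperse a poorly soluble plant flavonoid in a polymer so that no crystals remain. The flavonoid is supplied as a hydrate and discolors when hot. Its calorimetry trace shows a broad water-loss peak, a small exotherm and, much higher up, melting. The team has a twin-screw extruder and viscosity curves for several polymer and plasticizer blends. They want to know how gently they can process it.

Start from what produces the trace. Departing water can collapse a lattice, and the exotherm suggests that the disordered solid then recrystallizes. Between these events there is little lattice to overcome, so the flavonoid should dissolve most easily then, provided fluid polymer surrounds it. In a heated powder blend, that interval can end before the polymer softens.

It follows that the polymer must melt first. Knead it with plasticizer upstream, cool it into the dehydration range, below the exotherm, and feed the intact hydrate through a second port. Because the disorder is brief, a 90° kneading block must come immediately afterward. Because the cooled melt must still flow, choose enough plasticizer for roughly 1,000–10,000 Pa·s.

Each gram of hydrate with water fraction w supplies 1 − w grams of flavonoid, so its feed rate is dry throughput × loading / (1 − w).

Support for this comes from only one drug and matrix. Extrude anhydrous flavonoid identically and compare both products by polarized light microscopy. Expect no advantage if the hydrate converts directly to anhydrous crystals.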